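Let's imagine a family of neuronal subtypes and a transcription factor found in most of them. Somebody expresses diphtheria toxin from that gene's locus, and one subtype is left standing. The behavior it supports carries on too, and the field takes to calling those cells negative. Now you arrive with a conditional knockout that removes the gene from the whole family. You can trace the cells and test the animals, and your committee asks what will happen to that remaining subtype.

Most of you would say nothing. But consider what the ablation measured. Expression comes in every amount, and the experiment reports only dead or alive. A cell may make too little toxin to die while making enough factor to shape its dendrites.

So your first job, and the one everything else rests on, is to look. Label the cells retrogradely in control animals, do fluorescent in situ hybridization, and write down each cell's mean intensity minus background. Stain knockout tissue too, so you know what nonspecific signal looks like. If a sensitive assay comes up empty, you may reasonably expect no direct effect.

If there is signal, line the subtypes up from highest expression to lowest, and ask which traits follow. Say the arbors get smaller along the line. Then predict that deletion shrinks them in every subtype, including the last. Can the smallest get smaller? Yes, because its normal size was built with a little of the factor, and you are taking that away. Expect a partial shift, with subtypes still recognizable and some traits untouched.

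Third, note where each cell sits. Compare like regions, and see whether the change is greatest where expression is normally strongest. Before dismissing an odd cell as mislabeled, check its layering and markers.

Fourth, predict that the behavior gets worse, and measure how well it is performed. A mouse can still follow a light cycle while starting its nightly run erratically and running more in daytime. A pass-or-fail score would miss both.

Fifth, count the neurons, so you can tell altered cells from missing ones.

I should add that this rests on modest evidence from one factor, and the sublethal dose is an inference. Take the direction from the argument and the size from your pilot. And to pin the outcome on gene loss in these particular cells, you must restrict deletion to their projection.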